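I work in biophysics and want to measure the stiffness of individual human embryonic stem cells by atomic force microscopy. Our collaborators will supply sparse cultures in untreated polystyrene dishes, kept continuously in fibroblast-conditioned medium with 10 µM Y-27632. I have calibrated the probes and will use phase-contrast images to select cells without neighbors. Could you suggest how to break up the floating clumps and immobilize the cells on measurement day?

You probably need neither step. That medium and inhibitor together let these cells attach to untreated polystyrene and self-renew largely as individuals. Request 10,000 cells/cm² and probe them in their original dish on day 2 or 3, with the drug present. Avoid adding Matrigel, which favors colonies, or plating in mTeSR, where attachment fails. Evidence on attachment is only qualitative, so test whether cells stay still under the probe. Y-27632 separates cells by reducing ROCK-dependent myosin II activity, so report your values as the stiffness of ROCK-inhibited cells.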